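A designer of prime-editing experiments might assume that every useful guide lies beside Cas9's favourite recognition motif. However, a weakly recognised alternative can also support a useful DNA nick, and a search restricted to the favourite never offers those guides for testing. Defining candidates by the strongest examples makes weaker ones invisible.

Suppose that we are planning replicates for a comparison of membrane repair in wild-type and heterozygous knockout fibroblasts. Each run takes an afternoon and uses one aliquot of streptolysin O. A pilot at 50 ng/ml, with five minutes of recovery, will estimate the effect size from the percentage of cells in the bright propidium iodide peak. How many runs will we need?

That calculation inherits a rule admitting only strong positives, and repetition cannot recover what a rule excludes. Bright cells correspond to guides at the favoured motif, and partly resealed cells to the overlooked ones. If losing one allele leaves cells only slightly leaky, the pilot will understate the effect, suggesting an enormous experiment or none at all. Findings vary among laboratories, so use the pilot to check this.

Before choosing a number, run 50–300 ng/ml with one to two minutes of repair, since mild wounding and longer recovery may hide slow resealing. Gate at the top edge of each no-toxin peak, and inspect overlays for a shifted dim peak or intermediate cells that a valley gate would call repaired. Calculate replicates from the difference and day-to-day variation under the tighter gate, at a dose where wild-type cells mostly still reseal but are starting to struggle.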